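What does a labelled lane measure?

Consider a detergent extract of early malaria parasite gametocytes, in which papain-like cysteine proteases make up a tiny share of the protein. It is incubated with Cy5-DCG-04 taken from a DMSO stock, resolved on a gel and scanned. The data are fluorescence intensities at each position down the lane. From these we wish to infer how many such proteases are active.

At low occupancy, each protein's signal is proportional to abundance × reactivity × probe concentration × time. Abundant, weakly reactive proteins can therefore outshine scarce proteases. Raising concentration or time scales both, so relative reactivity must change.

The standard probe is an ethyl ester. Its free acid probably fits protease active sites more selectively. Therefore, hydrolyse it in 10 mM NaOH and 10% DMSO for one hour, then label immediately at 1 µM and pH 5.5. The evidence is qualitative, so compare both forms with and without E-64, counting only competed bands.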